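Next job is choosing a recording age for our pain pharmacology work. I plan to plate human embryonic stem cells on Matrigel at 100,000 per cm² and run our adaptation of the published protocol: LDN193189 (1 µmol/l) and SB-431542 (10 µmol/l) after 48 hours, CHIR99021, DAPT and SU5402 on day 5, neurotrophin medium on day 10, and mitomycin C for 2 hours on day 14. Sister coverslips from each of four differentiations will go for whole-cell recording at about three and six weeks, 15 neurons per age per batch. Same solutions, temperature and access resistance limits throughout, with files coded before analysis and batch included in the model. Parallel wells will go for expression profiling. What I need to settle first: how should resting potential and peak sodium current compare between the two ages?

I'm comparing neurons that have had roughly 11 and 32 days in neurotrophins. Over that interval, young sensory neurons grow, add sodium channels and strengthen their resting potassium conductance. Could anything run out first? With roughly daily doubling, the cultures will be near confluence at 48 hours, which suits dual SMAD inhibition provided they are fed regularly. Mitomycin then limits dividing competitors while largely sparing postmitotic neurons, so I see little reason for maturation to stall.

My larger concern is whether the voltage clamp keeps up. A current of roughly 10 nA through 5 MΩ gives a 50 mV uncompensated error, against 15 mV for 3 nA. Identical access limits therefore don't give identical errors. With 80% compensation, these fall to about 10 and 3 mV. That can distort the activation curve, but is unlikely to erase a substantial difference in the maximum current across a family of voltage steps.

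Seal leak also matters. A 5 GΩ seal on a young 1 GΩ cell would make a true −60 mV read about −50 mV, whereas an older 300 MΩ cell would read about −57 mV. That could exaggerate the age difference, though it wouldn't reverse it, so I'd record seal and input resistance.

I expect the six-week neurons to have a more negative resting potential, by roughly 5–10 mV, and a larger peak inward sodium current. I'd also report current per unit capacitance, since growth will explain part of the increase. Six weeks is the likelier choice for the pharmacology.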